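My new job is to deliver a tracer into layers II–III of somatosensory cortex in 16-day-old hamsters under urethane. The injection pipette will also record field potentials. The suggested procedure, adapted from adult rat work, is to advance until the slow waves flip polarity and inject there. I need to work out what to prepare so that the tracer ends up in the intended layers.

The procedure assumes that the flip marks the same layer regardless of age, and in rats it does not. In their hindlimb cortex under urethane, it occurs in layers II–III in adults, roughly 400 µm down, but in layers IV–V at days 14–16, roughly 750–900 µm down. Upper- and middle-layer excitatory currents contribute little to the young animals' delta waves. My own suspicion is that the middle-layer pathways have yet to mature.

Hamsters could follow either pattern or one of their own. If they resemble rat pups, I would fill the middle layers and call the injection superficial.

I need two or three hamsters of this age, prepared exactly as for injection. In each, I will span the cortex with a dye-coated linear probe, reference it to the neck, and measure how far below the pia the dominant delta waves invert. Shrinkage-corrected sections will tell me which layer that is and where layers II–III lie.

I will set the injection depth from those sections and hold off on the tracer until I have them.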